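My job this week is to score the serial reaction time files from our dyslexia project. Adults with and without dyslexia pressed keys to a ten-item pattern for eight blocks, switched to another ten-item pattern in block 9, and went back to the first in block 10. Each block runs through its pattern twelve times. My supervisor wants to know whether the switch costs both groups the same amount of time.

Ordinarily I would subtract blocks 8 and 10 from block 9, but that probably shrinks the cost twice over. People are already adjusting after two or three passes, and block 10 opens with a comparable spell of readjustment.

So I need median correct times plotted pass by pass. My initial cost will be block 9's first two passes minus block 8's last two. Speeding within block 9, beyond that within block 8, counts as adaptation, and block 10 shows recovery. Two passes is only a suggested window, so I'll keep the pooled score and favour it if block 9 proves flat.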